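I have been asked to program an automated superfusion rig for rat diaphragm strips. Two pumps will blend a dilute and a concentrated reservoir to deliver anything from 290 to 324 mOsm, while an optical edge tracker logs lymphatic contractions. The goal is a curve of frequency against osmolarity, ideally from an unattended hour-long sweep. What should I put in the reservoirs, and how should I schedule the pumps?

Whatever distinguishes my reservoirs will rise in step with osmolarity, and the tracker cannot separate the two. That rules out sorbitol, which slows these vessels dose-dependently even in an iso-osmotic bath. Taking NaCl out is no good either, as that nearly stops them at 290 mOsm.

I'll use 1 mM mannitol in one reservoir and 33 mM in the other, checking blends by osmometer. Both get (in mM) 119 NaCl, 5 KCl, 25 HEPES, 2 CaCl2, 2 MgCl2 and 16.5 glucose, at pH 7.4 and 37°C.

That glucose needs comparing with 5 mM first, because 23 mM slows mouse popliteal vessels and 16.5 mM remains an open question in diaphragm. A slower rate means lowering it, rebalancing and revalidating.

The hour-long sweep has to go. Frequency largely holds for about 20 minutes in the control mixture and, on limited bench experience, turns erratic later. I'll program 5 minutes at 308 mOsm, one step per strip and sham steps for controls, extracting peak and late rates before a stop 20 minutes after mannitol first arrives.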